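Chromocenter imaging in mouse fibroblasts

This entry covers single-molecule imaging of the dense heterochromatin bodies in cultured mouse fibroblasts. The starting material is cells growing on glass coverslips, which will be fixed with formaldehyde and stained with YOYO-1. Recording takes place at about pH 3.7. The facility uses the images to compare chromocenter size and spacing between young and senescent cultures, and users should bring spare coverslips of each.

Never transfer these cells straight into acid. Fixed nuclei can lose about 40% of their volume in ten minutes, even in nearly salt-free solution, and the recording suffers from high background and fast bleaching. That figure is a tentative one from human cells, so mouse cells need their own check.

1. Give a dividing control culture EdU for about 12 minutes before fixation, and afterward attach a dye spectrally separate from YOYO-1. The labeled foci serve as landmarks. Senescent cells incorporate little EdU, so rely on volume for them.
2. Fix, permeabilize and treat with RNase, so that RNA does not contribute signal.
3. Stain with about 12 nM YOYO-1 for 45–60 minutes and wash. Dye needs this time to reach the nuclear center.
4. Collect 3D confocal stacks in PBS and save the positions, so that each nucleus is its own reference.
5. Seal the cells in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. This removes oxygen and produces gluconic acid slowly, which is what limits distortion. Aged buffer delivers the acid all at once, and pyranose oxidase does not acidify.
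6. Wait three to five hours, reading pH from a parallel preparation so that the sample stays sealed. It should pass below 4 at around three hours and approach 3.7 by five.
7. Record at 1–2 kW/cm² near 490 nm when fluorescence is down to roughly 20% and flashes are isolated, because overlapping emitters localize poorly.
8. Repeat the stacks and compare volumes, focus counts and nearest-neighbor distances between focus centroids. About a tenth of the foci typically go undetected, which inflates distances, so a small increase is not proof of swelling. Agreement supports preservation only at the scales a confocal microscope resolves.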